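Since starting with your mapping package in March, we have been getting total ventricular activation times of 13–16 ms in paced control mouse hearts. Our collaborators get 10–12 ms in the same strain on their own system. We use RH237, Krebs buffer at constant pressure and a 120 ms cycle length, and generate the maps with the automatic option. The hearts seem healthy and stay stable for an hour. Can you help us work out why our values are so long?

My first suspect is the automatic analysis. Swap raw files with your collaborators: if the gap follows the software, check the first two items, and otherwise the last two.

1. Noisy edge or atrial pixels can stretch the range. Tighten the mask and compare the 5th to 95th percentile spans in both laboratories.
2. Timing from the stimulus adds latency. Measure from earliest activation, matching their activation criterion and filtering. If the latest pixels are right ventricular with two-phase upstrokes, half-amplitude timing may explain part of the gap, so retime the map by steepest rise.
3. Cool hearts conduct slowly while looking healthy. Confirm 37 °C at the heart itself.
4. Protocol differences change the total. Match their pacing site, cycle length, uncoupler and field of view, recording at 1,000 frames per second or more.

If the gap persists, compare paced QRS durations to see whether conduction really differs.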